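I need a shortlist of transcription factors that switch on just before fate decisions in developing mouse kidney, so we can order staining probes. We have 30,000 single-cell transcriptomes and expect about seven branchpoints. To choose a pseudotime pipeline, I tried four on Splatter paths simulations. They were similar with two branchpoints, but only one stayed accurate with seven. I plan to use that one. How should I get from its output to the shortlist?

Your shortlist depends on where the pipeline puts branchpoints, so revisit that choice first. In heavily branched Splatter simulations, segments that are distant in the lineage often end up close in expression. Your winner may simply tolerate these false contacts, which helps only if kidney has similar geometry.

Measure the share of nearest-neighbour connections running between simulated branches without a shared junction. Do so in normalized expression and each pipeline's embedding, keeping enough dimensions to avoid creating contacts yourself. The measure has not been validated, so view the cells coloured by true branch too.

Rank the pipelines again using only tree sizes with few contacts. That may exclude your seven-branchpoint set. Either way, make trees of that size in another simulator, such as PROSSTT, with the same cells per branch, and check them too. Choose a pipeline that performs well on separated trees from both sources.

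Then run it on the kidney data, fit each factor's expression along pseudotime, and select those rising before a fork. If pipelines tie, prioritize probes for factors they agree on.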